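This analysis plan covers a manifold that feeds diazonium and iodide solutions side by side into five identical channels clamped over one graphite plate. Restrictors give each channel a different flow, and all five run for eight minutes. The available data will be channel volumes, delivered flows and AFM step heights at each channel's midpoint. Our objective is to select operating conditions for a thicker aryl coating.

Most analysts would first fit a steady trend and extrapolate toward slower flow. We will instead look for a peak, because accumulating iodine appears to consume the grafting radicals and can leave just a monolayer. We will plot height against residence time, calculated as volume divided by total flow, spanning roughly 0.02 to 1 second. Evidence for an optimum near 0.2 seconds is thin, so we will widen the range if either extreme wins. We will then fix the best measured flow and extend the run to add thickness.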